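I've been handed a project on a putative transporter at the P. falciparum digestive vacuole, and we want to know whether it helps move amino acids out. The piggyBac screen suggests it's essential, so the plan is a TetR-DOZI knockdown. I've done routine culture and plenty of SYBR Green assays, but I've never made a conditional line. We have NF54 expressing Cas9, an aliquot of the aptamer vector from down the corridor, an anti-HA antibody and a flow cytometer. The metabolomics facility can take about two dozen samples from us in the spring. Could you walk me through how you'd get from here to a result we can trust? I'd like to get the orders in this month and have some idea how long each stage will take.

Allow six to eight months, and book the latest spring slot. This month, order aTc, blasticidin, two guides, roughly 500 bp homology arms and a recodonised 3′ fragment. Sequence the vector, because aptamer repeats collapse, and check its HA tag, guide cassette and marker compatibility. Cloning takes about a month.

Transfect in triplicate with 50 to 100 µg DNA, keeping 500 nM aTc throughout and selecting with 2.5 µg/mL blasticidin. Expect parasites in three to six weeks, then spend a month cloning by dilution. Confirm both junctions, array length and vacuolar HA staining, and freeze early.

Take another month to validate two clones, now off blasticidin, which can reduce host-cell nutrient uptake. Wash aTc out of synchronised rings three times, then follow protein by unboiled western and growth by flow for three cycles, with the parent alongside. Look for swollen vacuoles and altered growth in medium with isoleucine as the only amino acid. If knockdown is too weak, fall back on DiCre.

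For metabolomics, run both clones and the parent, with and without aTc, in four independent replicates. Harvest stage-matched trophozoites after protein falls but before growth slows, typically 10⁸ per sample, and agree the extraction with the facility beforehand. Compare clones with the parent on aTc first. The tag or incomplete rescue by aTc may impair even a line that grows well, so an unchanged profile after washout could mean both arms are defective.

Accumulating amino acids or haemoglobin peptides would support export, but whole-cell extracts can mask vacuolar changes. Proving transport needs a direct assay, such as in Xenopus oocytes.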